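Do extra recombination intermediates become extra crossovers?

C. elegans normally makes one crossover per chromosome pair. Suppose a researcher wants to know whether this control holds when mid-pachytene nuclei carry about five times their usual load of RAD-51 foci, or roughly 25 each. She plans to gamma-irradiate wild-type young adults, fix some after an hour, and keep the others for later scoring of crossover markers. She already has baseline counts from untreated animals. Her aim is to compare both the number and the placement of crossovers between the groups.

A RAD-51 focus appears when a broken DNA end has been processed and coated with enough protein to be visible at fixation. Radiation adds about 0.7 such foci per Gy to a mid-pachytene nucleus at one hour, roughly a third of the conventional 2 to 2.3 breaks per Gy. Whether fewer breaks form, or some are repaired rapidly or by other routes, is unknown.

This matters for the crossover test. Break yields suggest about 12 Gy, which would supply only half the intended total. Unchanged crossover numbers might then be credited to a control system that had never faced the planned challenge. Establish the load first, as follows.

Begin with typical totals of about 12 foci at 10 Gy and 25 at 30 Gy. Over this interval, the dose in Gy is approximately (target foci − 5) / 0.7, which here comes to nearly 30 Gy. Not every laboratory finds the same response, so verify it locally.

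Next, expose animals 22 to 24 hours past L4 to 0, 10, 20, 30 and 45 Gy, and fix after one hour. Image six or more gonads per dose across two biological replicates, collecting 0.2 micrometer sections for deconvolution. Count in three dimensions, converting each track to foci by dividing its length by the average focus diameter. Use mid-pachytene nuclei only, because premeiotic and late pachytene counts run lower, and discard the very bright apoptotic ones.

Then examine placement by dividing traced chromosome axes into thirds. About 80% of foci should occupy the outer two, compared with 67% under uniformity. This pattern persists through 30 Gy but essentially disappears at 60 Gy, and still higher doses can lengthen the axes. A generous overdose would therefore confound the question of crossover placement.

Finally, interpolate the dose, preferably keeping to 30 Gy or less, and confirm it with new animals. Relate the crossover results to the measured focus load, without calling that load a number of breaks.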